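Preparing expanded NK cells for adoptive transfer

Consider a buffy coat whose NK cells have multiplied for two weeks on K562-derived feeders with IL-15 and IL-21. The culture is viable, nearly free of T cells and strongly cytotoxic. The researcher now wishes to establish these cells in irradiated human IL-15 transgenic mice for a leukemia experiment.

First let the cells rest. Wash them and culture them in RPMI with 10% serum, without cytokines, for the final two to four days. Cells merely washed at harvest stay activated and can cause IFN-γ release and weight loss within 48 hours, sometimes severe, depending on the donor. Resting can prevent both, apparently without sacrificing engraftment or antibody-dependent killing, and the host supplies IL-15 afterward. Because the evidence is limited, confirm that CD69 falls and viability holds, and pilot each donor in irradiated mice with daily weighing and humane endpoints.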